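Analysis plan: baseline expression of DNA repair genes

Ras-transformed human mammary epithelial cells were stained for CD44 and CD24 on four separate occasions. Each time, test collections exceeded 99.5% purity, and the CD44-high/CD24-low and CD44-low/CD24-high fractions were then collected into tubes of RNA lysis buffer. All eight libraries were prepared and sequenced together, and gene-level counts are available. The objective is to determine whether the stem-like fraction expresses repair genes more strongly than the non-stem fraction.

We will run a standard paired differential expression analysis, modelling counts by sort date and fraction at a 5% false discovery rate. Sort labels can become unreliable after adherent expansion in mammosphere medium, which lets stem-like cells generate non-stem progeny and fails to sustain sorted non-stem cells. These samples were lysed on collection, so the labels stand and no adjustment for culture drift is needed. Because laboratories differ in what they find for these fractions, the analyst should confirm the expected CD24 and vimentin expression during routine quality control.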